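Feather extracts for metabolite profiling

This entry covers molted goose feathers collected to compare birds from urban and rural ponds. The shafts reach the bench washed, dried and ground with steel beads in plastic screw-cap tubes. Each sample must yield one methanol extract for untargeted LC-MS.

1. Tip the dry powder into a clean, tared tube, leaving the beads. Milling scratches plastic, and methanol then draws out contaminants that can suppress signals beyond any repair by blank filtering.
2. Abandon whatever clings, because scraping or rinsing brings contaminants along.
3. Weigh the transferred powder before adding methanol. Dividing every intensity by this mass corrects for the loss.
4. Mill empty tubes with beads, extracting some directly and others after a mock transfer. Compare their feature counts and total signal, since the benefit for feathers is plausible but unconfirmed.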